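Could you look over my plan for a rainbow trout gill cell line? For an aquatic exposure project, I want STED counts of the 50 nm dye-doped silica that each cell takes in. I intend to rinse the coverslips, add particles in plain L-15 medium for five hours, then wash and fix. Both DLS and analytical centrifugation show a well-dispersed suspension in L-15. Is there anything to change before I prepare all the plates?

Add 10% fetal bovine serum to the L-15 before diluting the particles into it. Without serum, silica can build micrometre-sized clumps on membranes, where neither of your sizing tests looks. These saturate the detector and resist watershed splitting, while dimming the laser loses single particles. Start with a fresh suspension near 9 × 10¹⁰ particles/mL, about 11 µg/mL for yours. The evidence comes from one lung line, so image one exposed gill coverslip first. Proceed if the spots are discrete, lower the dose if clumps appear, and report uptake as measured with serum.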